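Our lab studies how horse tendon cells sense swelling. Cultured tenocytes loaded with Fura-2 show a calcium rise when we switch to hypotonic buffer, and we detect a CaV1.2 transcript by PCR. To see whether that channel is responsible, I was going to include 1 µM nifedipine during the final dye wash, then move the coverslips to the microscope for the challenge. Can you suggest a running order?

Put a potassium challenge first, since a transcript does not establish a working channel. Use about 50 mM KCl with NaCl reduced equally, then confirm that the cells respond to swelling. If swelling works and potassium does not, look towards other routes, such as TRP channels.

Next, move the nifedipine exposure onto the microscope. In certain non-excitable cells the drug triggers its own Ca²⁺ signal. Whether tenocytes do this is uncertain, and dosing during the dye wash would conceal it. The resulting high baseline or depleted stores could be mistaken for blocked entry.

Acquire two minutes in drug-free isotonic buffer, then keep acquiring through five to ten minutes of nifedipine from a foil-wrapped reservoir. Take brief ratio pairs every 5–10 seconds. Subtract each cell's pre-drug mean 340/380 ratio and compare with solvent-only runs.

Should Ca²⁺ climb, even briefly, use a structurally different blocker and screen it the same way. Should it hold steady, apply hypotonic buffer containing nifedipine. Credit L-type channels only if both the potassium and swelling responses fall relative to same-day vehicle coverslips.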